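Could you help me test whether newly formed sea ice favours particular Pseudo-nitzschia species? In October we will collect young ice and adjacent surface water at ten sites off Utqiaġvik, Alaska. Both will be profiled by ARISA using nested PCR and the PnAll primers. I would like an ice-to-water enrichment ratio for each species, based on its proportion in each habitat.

The natural first move is to compare fractions of total peak area. However, Fragilariopsis oceanica commonly gives a 190 bp peak in Alaskan ice and water with this assay. It adds a false species and shrinks the true proportions, so unequal shares between habitats would mimic enrichment or depletion.

Classify your calibrated peaks. First try proportions with only confirmed Pseudo-nitzschia in the denominator, and check whether the ratios differ from those using all peaks. Give the ratios as covering confirmed species, and tabulate F. oceanica and unassigned shares separately for each habitat.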